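A test that depends on a downstream response overlooks cases in which that response fails. T cells that recognise normal tissue can release their killing granules yet produce scarcely any of the messenger TNFα, probably because its production needs a stronger stimulus.

Similarly, mating fungi are often scored by the colonies that their fused cells form. Certain mutants fuse well but leave few colonies, probably through arrest or death afterwards. Both readouts undercount.

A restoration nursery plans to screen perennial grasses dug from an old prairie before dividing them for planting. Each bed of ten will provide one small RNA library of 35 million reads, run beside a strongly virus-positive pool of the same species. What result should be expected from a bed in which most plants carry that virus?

The result could be anything from abundant reads to no viral contigs. Infection, like recognition or fusion, is only the first event, and the plant must then process viral RNA into small fragments. Weak processing during persistent infection is a possible, unproven reason for misses. Infected stock could thus be passed for planting.

Even a wholly infected bed can look negative, and the strong pool cannot establish a detection limit for it. Retain each plant's extract and test every bed by RT-PCR, whatever its library shows. Use primers checked against local sequences, include controls, and sequence the products. Wherever a bed amplifies, test all ten plants to learn how many, and which, are positive.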